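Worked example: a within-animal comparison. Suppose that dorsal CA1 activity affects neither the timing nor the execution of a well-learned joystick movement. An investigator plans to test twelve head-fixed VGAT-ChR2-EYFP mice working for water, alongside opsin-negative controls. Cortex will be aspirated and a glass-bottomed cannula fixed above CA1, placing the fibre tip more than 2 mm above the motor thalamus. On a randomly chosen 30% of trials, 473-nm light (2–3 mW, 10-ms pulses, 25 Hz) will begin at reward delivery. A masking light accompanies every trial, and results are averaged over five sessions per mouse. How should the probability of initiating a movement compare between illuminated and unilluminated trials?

If this experiment falsely implicated CA1 despite clean controls, the likeliest culprit would be light reaching opsin outside it. Opsin-negative mice reveal heating and visual cueing, but cannot reveal that. In VGAT-ChR2 mice, inhibitory terminals in the thalamus also carry the opsin, and driving them in motor thalamus could suppress initiation.

That would require a useful fraction of roughly 1 mW/mm² at the motor thalamus. Blue light is strongly scattered and absorbed, so 2–3 mW delivered more than 2 mm away should leave, very roughly, hundredths of a mW/mm² or less. The dentate gyrus may be affected, and the top of the thalamus marginally, but appreciable suppression of the motor nuclei is unlikely. The overlying cortex has been removed, which eliminates the nearest alternative target.

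You might also worry that light at reward delivery becomes a cue. The masking light makes that unlikely, and any visible leak would affect the opsin-negative mice too.

Under your premise, the probability of initiating the next movement should be essentially the same on illuminated and unilluminated trials. The within-mouse difference should be near zero in both genotypes.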